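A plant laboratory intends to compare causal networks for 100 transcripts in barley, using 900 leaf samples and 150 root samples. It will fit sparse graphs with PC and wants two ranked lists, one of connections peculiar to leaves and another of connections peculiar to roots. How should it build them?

**Would using only 150 leaves improve the leaf list?**

Do not expect it to. In sparse linear Gaussian networks, equalizing sizes does not improve AUROC, a measure of ranking quality, for the larger dataset's own edges. Resample all 900 leaves and all 150 roots with replacement many times, fit each resample, and rank by leaf edge frequency minus root edge frequency. Faint shared connections can still score highly.

**What changes for the root list?**

Matching now does at least as well on AUROC. Keep bootstrapping the roots, repeatedly take 150 leaves without replacement, and subtract leaf frequency from root frequency.

**Does this carry over to real tissues?**

That remains open. Divide the leaves six to one, shuffle a few different transcripts in each portion, and score both schemes against graphs from the full leaf data shuffled correspondingly. Also simulate barley-like data at 900 and 150 samples. Use a separate scheme for each list if the results agree with the rule, and a single scheme if it wins or ties for both.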